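Dear student,

A pharmacologist naturally assumes that a response which survives a receptor's inhibitor doesn't need that receptor. Yet dendritic spines still shrink when Ro 25-6981 curbs current through GluN2B receptors, although deleting GluN2B largely prevents shrinkage. The drugged receptor goes on binding its agonist and signalling through its intracellular tail.

Enzymologists can make the reverse mistake. Point mutations in DTX2's recognition domains hinder its action on a substrate, yet it works with those domains cut away. Perhaps the damaged domains obstruct the rest. In neither field does disabling something amount to removing it.

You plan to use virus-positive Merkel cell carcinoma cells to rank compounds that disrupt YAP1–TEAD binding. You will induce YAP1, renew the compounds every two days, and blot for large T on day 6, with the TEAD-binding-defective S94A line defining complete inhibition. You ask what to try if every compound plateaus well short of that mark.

The top of your scale is set by a disabled protein that remains in the cell, free to do other things. Like the receptor, S94A retains working parts, and like the damaged domains, it may have effects that absence wouldn't. In fact, it can push large T above normal, whereas wild type lowers it. Nobody knows why, and the evidence is mostly from one line. A compound that fully relieved repression could thus look mediocre.

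You need no deletion, since these cells already silence YAP1. Before raising doses, make an inducible GFP line in the same vector. Measure log2(induced/uninduced) in each line, and subtract the value for GFP given the same treatment. Define full relief as wild type returning to zero on that scale, and report S94A separately.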